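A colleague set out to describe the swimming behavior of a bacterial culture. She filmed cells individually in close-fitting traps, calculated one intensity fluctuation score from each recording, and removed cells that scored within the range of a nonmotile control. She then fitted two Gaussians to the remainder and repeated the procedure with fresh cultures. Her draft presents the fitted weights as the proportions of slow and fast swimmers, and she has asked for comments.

Published as it stands, the draft could describe capable swimmers as a slow type of cell. Trapped bacteria can drop into lengthy low-motion spells and then resume, which a single score conceals and fresh cultures do not expose.

She should first restore the excluded cells, since that filter can remove something like half of the low mode. The essential revision is then to follow each cell through time, using M(t) = SD(5-second sliding window)/SD(empty trap). If the pooled values show two modes when cells are weighted equally, the crossing of two fitted, weighted Gaussians defines the slow state. Otherwise, she should present a continuous distribution.

Cells that are slow in nearly every window, in almost none, or in an intermediate share should be reported as persistently slow, persistently fast, or switching. The average share of time spent slow belongs on a separate line, as does the number of persistently slow cells resembling her control.

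Finally, she should state the recording length and reanalyze shortened clips. A persistent fraction that keeps falling with duration is only an upper limit.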